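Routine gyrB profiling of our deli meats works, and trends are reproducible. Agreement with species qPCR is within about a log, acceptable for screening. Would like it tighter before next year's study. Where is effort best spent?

I'd put the effort into a mock community, because reproducible disagreement usually means species-specific bias that you can correct. Mix your main species at known genome copy numbers, evenly and at realistic ratios. Run these in triplicate as DNA and as counted cells added to low-count meat, through both assays.

Skew in the DNA mix points to primer mismatch or discarded parE reads. With broad degenerate primers, this paralogue can supply most Carnobacterium, Leuconostoc and Brochothrix reads, so sum both genes per species if you don't already. Then try annealing 2 to 4 °C lower or adding matching primer variants. Extra skew from cells points to extraction, so lengthen bead beating.

Then lock the protocol, derive correction factors and test them on stored extracts. Two- to threefold agreement is a reasonable goal, with qPCR retained for stubborn species.

Check your qPCR standards first, since calibrating against CFU can itself create severalfold offsets.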